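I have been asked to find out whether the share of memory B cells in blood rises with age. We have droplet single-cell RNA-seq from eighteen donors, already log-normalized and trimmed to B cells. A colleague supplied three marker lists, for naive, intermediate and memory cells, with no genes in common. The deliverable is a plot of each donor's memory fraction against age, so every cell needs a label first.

The usual route is to run `score_genes` and take the highest score, but its scores need not share a baseline. Controls come from 25 expression bins, and the top bin is so wide that its most abundant markers beat their controls almost everywhere. Each list gets its own offset, even without shared genes. My memory fractions could mostly reflect that offset.

I will use Adjusted Neighborhood Scoring (ANS) from the start. I will pool all donors so that they share controls, sort genes by mean expression, and drop markers in the top 50, which cannot be matched. For each list, I will remove its genes from the ranking and average the gene means over rolling windows of 100. Each marker's controls are the window closest to its own mean. A cell's score is the average of marker expression minus mean control expression, and the highest score gives its label.

Before counting, I will check that each score averages near zero and that no list wins in every cluster. Since scores depend on the pool, I will present the fractions as comparisons within this cohort.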